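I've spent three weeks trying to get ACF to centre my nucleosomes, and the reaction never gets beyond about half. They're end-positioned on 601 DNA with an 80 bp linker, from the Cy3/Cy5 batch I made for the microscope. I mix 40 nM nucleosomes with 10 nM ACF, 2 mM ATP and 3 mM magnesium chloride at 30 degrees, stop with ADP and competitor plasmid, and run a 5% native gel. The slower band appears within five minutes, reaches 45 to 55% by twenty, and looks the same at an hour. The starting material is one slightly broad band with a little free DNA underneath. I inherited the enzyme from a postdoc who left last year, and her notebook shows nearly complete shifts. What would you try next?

I'd suspect the nucleosomes first. A fast reaction with a firm plateau suggests half can't shift, and the broad band could hide hexasomes or mispositioned particles. Test your ACF on a trusted unlabelled batch, ideally the postdoc's.

Alongside, split a reaction at twenty minutes and add fresh ACF, fresh ATP with magnesium, or buffer. If ACF restarts it, use more enzyme or another aliquot. If ATP does, add a regenerating system.

If neither helps and the trusted batch shifts fully, reconstitute again, titrating in extra H2A/H2B dimer, and purify on a glycerol gradient or native gel. If either dye sits within the long linker, it may hinder sliding as it enters the core. That doesn't always happen, so check by assembling unlabelled DNA in parallel. Hold off using the current batch on the microscope. If both batches stall regardless, compare your conditions with her notebook and try another ACF prep.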